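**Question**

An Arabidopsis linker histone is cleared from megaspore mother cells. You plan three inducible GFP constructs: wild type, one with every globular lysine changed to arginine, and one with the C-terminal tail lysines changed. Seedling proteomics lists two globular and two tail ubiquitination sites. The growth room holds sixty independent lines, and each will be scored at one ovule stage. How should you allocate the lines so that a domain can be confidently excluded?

**Model answer**

The exclusion would rest on a construct carrying many changes in one folded unit. When changes are bundled, some may cancel the effect of another. Replication cannot reveal this, because every replicate inherits the same bundle.

Here, twenty globular block lines could all lose their signal on schedule while carrying a substitution that would preserve it alone. Their agreement would lend confidence to a false negative, and the search would shift to the tail. Accumulated substitutions may destabilize the fold, though that explanation is unproven and the masking is known from only one domain of one protein.

No allocation among these three constructs can therefore exclude the globular domain. Some of the space must go to smaller mutants. A reasonable division is ten lines each for wild type, the two globular singles, the tail pair, all four reported sites together, and the tail block, where masking is probably less likely.

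Before clearance begins, compare each mutant's abundance with wild type, and repeat this in neighbouring cells that normally keep the histone. Dimness makes later disappearance hard to interpret, although normal brightness does not rule out masking. Then score the fraction of stage-matched cells retaining signal separately for each line, and distrust persistence confined to a few lines.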